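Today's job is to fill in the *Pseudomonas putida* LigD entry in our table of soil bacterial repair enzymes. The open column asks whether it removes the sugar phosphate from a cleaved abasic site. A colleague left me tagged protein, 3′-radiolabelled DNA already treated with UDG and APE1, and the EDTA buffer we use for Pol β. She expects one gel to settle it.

I could not trust a negative in that buffer. *Bacillus subtilis* LigD needs the one-nucleotide gap filled before it releases deoxyribose phosphate (dRP), and filling takes metal and nucleotide. Whether *Pseudomonas* enzymes share that need is unestablished, so I will test it.

Her DNA gets 0.6 mM MnCl₂ without excess EDTA, plus either nothing, 10 µM templated dNTP or 10 µM templated NTP. Alongside it, I will prepare a fully paired nick whose labelled downstream strand has an extra unpaired 5′-phosphorylated deoxyuridine. After UDG treatment, that gets no nucleotide, with and without manganese.

I will incubate 60 nM enzyme with 1 nM DNA for 30 minutes at 30°C, then use 100 mM fresh NaBH₄ on ice before 20% urea-PAGE. Release is the combined 5′-phosphate, adenylated and sealed signal divided by that signal plus residual dRP, corrected against blanks.

Before entering "yes", I want alkali-resistant sealed product and a borohydride-trapped adduct that shifts upon tag removal. The entry will also state which substrates worked.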